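Is colder storage always safer? Crude yeast membranes lose proton pump activity in the freezer, even when protected with glycerol. Other enzymes continue to register in the assay, so an investigator can underestimate the pump without noticing anything amiss.

Mavirus, a small virus that multiplies with the help of a giant virus, reportedly stops being infectious when its free particles are frozen. Nobody knows why, but an apparently sound archive can be useless. In each case the sample survives its preservation and the property of interest suffers.

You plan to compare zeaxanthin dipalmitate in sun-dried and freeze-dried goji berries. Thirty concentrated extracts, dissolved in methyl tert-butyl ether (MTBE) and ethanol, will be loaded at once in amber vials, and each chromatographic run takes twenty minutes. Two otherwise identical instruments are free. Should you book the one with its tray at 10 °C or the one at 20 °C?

Match the parts before choosing.

- The protective step, freezing in both examples, is here up to ten hours of chilling.
- The property at risk, pump activity or infectivity, is here the amount of ester in solution.
- The mechanism differs, since the ester probably crystallizes, which amber glass cannot prevent.
- The error is again an underestimate, and whichever drying method runs later would be unfairly penalized.

Book the 20 °C instrument. It is a particular fact about this ester that its signal is stable there for about a day, whereas six hours at 10 °C could cost around half, despite the MTBE. Guard against oxidation with 0.1–0.2% butylated hydroxytoluene during extraction. Dissolve each residue just before loading, using one volume of MTBE and then two of ethanol, and check your strongest extract hourly for drift before running all thirty.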